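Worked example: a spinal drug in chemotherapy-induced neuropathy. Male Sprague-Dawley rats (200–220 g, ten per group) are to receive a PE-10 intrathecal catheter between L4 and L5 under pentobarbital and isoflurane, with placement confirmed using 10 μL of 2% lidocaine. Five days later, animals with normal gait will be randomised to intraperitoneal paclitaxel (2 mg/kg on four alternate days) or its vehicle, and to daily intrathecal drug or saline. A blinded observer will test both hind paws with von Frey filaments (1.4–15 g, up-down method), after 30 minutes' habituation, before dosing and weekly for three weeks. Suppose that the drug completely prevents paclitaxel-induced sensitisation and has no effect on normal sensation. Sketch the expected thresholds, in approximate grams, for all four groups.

Your catheter runs beside the roots supplying the hind paws, so irritation could lower thresholds independently of paclitaxel. To obscure the result, though, it would have to drag baselines most of the way towards the neuropathic range of about 4–6 g. That is unlikely after five days' recovery and exclusion of rats with abnormal gait. Gait can miss mild sensory injury, but your pre-dose test would reveal it, and all four groups carry catheters, so the vehicle and saline group will track any later drift.

The 15 g ceiling could conceal reduced sensitivity in normal rats, but you have stipulated that the drug causes none, and there is ample room to detect a fall.

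As rough estimates, you should see all groups start at 13–15 g. Vehicle plus saline and vehicle plus drug should both stay around 12–15 g throughout. Paclitaxel plus saline should fall to about 7–10 g at week one and 3–6 g at weeks two and three. Paclitaxel plus drug should remain around 12–15 g, indistinguishable from the vehicle groups. Your sketch is therefore three overlapping, nearly flat lines and one that falls and stays low, with left and right paws behaving alike.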